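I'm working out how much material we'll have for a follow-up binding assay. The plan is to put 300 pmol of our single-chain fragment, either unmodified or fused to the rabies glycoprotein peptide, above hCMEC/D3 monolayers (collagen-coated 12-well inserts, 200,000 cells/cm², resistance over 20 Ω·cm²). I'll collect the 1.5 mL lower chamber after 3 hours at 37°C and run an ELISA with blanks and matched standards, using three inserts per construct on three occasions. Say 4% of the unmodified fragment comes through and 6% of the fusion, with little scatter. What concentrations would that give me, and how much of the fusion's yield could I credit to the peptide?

Let's ride along with a fragment. We land in warm medium above the cells and spend three hours diffusing, occasionally entering a vesicle or slipping through a junction. At 20 Ω·cm² those junctions are loose, so could leakage hide the peptide's contribution? It probably explains much of the baseline, but the unmodified fragment measures that route for us. Carrying the peptide makes us only about 3 kDa heavier, which would slightly slow our leakage. The fusion would have to open the junctions enough to raise leakage by half to mimic this result, which is unlikely over a short exposure at roughly submicromolar concentration.

Once below, we're diluted into 1.5 mL, with little tendency to return because over 90% of the dose hasn't crossed. A reasonably stable fragment should still be intact at collection, ready for comparison with its matched standard.

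So we get 12 pmol of unmodified fragment, or 8 nM, and 18 pmol of fusion, or 12 nM, per insert. We can credit the peptide with the extra 6 pmol, or 4 nM, which is one third of the fusion's yield and a 50% gain over baseline. Three pooled inserts would provide 36 and 54 pmol, respectively, in 4.5 mL, before ELISA sampling.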